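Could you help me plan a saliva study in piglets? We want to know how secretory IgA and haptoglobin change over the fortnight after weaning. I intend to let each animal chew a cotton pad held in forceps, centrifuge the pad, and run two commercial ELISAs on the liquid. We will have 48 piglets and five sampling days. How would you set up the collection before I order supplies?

Test the pad for both proteins before buying in bulk. An absorbent can depress one reading and spare another. In Atlantic salmon skin mucus, medical wipes lower complement C5, gauze lowers specific IgM, and cotton lowers both. For pig saliva, treat this as a risk to check, without borrowing the salmon material rankings. Giving every piglet the same pad would not prevent falsely low values, and good IgA recovery would not clear it for haptoglobin.

1. Collect drool or aspirate saliva from several pigs without an absorbent, aiming for both weak and strong samples.
2. Divide each into equal portions for cotton, a couple of alternative pads, and a control without a pad.
3. Spin them identically, then run both ELISAs with standard curves, keeping matched portions on one plate.
4. For each protein, divide the pad concentration by the control concentration and multiply by 100.

Compare promising pads in the same piglets too, since a tube does not reproduce chewing. Order one type if it gives high, consistent recovery for both targets. Otherwise, order a suitable pad for each and keep the liquids separate.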